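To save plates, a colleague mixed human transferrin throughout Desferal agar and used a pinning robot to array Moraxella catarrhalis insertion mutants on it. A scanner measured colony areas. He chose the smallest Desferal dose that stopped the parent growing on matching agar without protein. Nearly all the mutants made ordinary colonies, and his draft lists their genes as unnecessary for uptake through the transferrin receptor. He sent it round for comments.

The list is not yet supported. Empty protein-free plates show that the colonies need transferrin, but they leave open how its iron gets in. Under mild chelation, cells can bypass the receptor, probably by scavenging released iron, so even a mutant lacking an essential component may scan as normal.

He should pin the parent and a verified tbpA null onto transferrin agar across a Desferal series, initially 10 to 50 µg/ml. The valid doses are those giving strong parental colonies and no growth of the null. Values from spot assays cannot be assumed, since his inoculum and protein dose differ.

He should then repin the array at the lowest and highest valid doses, placing the null on every plate. Wherever it grows, that plate needs repeating with more chelator. A gene belongs on his list only if its mutant grows while the null fails.

Using just the highest dose would risk labeling accessory genes as essential. Mutants that fail only there need complementation and double-mutant checks. A lactoferrin array, calibrated separately with an lbpA null, would help expose general iron defects.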